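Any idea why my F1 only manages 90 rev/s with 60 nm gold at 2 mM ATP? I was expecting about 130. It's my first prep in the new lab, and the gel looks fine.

My first bet is a cooler room. Assuming this is thermophilic Bacillus F1, 130 rev/s applies at about 23 °C, and four or five degrees less could explain your gap. Measure at the coverslip and retry at 23 to 25 °C.

If the temperature is right, look at your traces. Pauses from MgADP inhibition lower the average, so fit only uninterrupted runs, and use fresh, neutralized ATP with pyruvate kinase and phosphoenolpyruvate. Keep magnesium in excess, at about 4 mM. Picking only clear circles can favor slow beads, and noisy angle traces lose turns, so try selecting rotors and reading speeds from the one-sided peak in the power spectrum of x + iy.

If some beads reach 130 while the brightest or wobbliest lag, suspect aggregates or surface rubbing, and try fresh or 40 nm gold. If everything stays slow, compare bulk ATPase activity with a trusted prep, since a gel won't show activity.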